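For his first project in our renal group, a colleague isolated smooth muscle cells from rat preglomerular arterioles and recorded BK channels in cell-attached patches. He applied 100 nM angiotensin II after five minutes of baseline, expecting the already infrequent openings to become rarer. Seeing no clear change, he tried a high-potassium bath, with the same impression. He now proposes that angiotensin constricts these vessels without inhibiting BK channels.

Both attempts share a weakness. Angiotensin II releases calcium, pushing BK activity up while its inhibitory pathway pushes activity down. A high-potassium bath does not prevent that release.

He should return to saline with 1.8 mM CaCl2, hold the pipette at 0 mV, and add 1 µM ionomycin first. He can expect roughly tenfold more activity. After recording a stable plateau, he should add angiotensin with ionomycin still flowing. Inhibition is 1 − NPo(angiotensin plus ionomycin)/NPo(ionomycin), where NPo is the time-averaged number of open channels. Openings will remain sparse, so each period should continue until consecutive segments agree.

Keeping calcium high also supports cytosolic phospholipase A2, which supplies the precursor of the inhibitory messenger 20-HETE. Removing calcium might abolish the very response he wants, although that is an inference.

He should exclude a further calcium rise by imaging, watch unitary amplitude for voltage drift, and include vehicle controls. Pretreatment with 1 µM losartan should largely prevent the decrease. A positive result would establish inhibition at high calcium while leaving its physiological size unknown.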